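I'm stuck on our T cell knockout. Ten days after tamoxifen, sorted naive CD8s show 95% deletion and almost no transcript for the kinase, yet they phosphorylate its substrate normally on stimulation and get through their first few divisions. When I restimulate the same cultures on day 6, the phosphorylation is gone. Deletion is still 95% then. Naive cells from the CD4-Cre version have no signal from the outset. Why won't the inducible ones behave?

Your inducible cells most likely still contain kinase made before deletion. Naive T cells rarely divide, so a stable protein can long outlast its transcript. Proliferation then dilutes it, explaining the loss by day 6. CD4-Cre deletes at the double-positive thymocyte stage, giving the protein much longer to disappear.

To check, blot for the kinase in equal numbers of freshly sorted, day 3 and day 6 cells, alongside tamoxifen-treated Cre-only controls and CD4-Cre knockouts. Include a control dilution series, since a small remainder may support full phosphorylation.

- If protein persists, sort at three, five and eight weeks after tamoxifen and use the earliest time it is gone. Waiting may not be enough, since some proteins last months in resting cells. Recheck deletion and naive phenotype, because undeleted thymic emigrants can accumulate.
- If waiting fails or is impractical, activate the cells, expand for six days, rest and confirm protein loss before restimulating, treating controls identically. That tests previously activated cells, so keep CD4-Cre or a selective inhibitor for naive responses.
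- If protein is already absent, a related kinase may be covering in naive cells, though the CD4-Cre result makes this less likely. Test it by inhibiting that kinase.

More tamoxifen won't help at 95% deletion. Don't interpret those first divisions as kinase-independent until you know the protein is gone.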